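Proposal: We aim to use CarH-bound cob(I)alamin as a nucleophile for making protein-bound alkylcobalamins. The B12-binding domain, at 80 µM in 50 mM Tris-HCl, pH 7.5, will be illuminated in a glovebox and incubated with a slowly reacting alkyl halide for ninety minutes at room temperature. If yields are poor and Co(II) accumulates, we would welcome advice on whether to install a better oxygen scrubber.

Review: The scheme asks a reactive species to wait in a large excess of a compound chosen for housekeeping. Such compounds are rarely questioned, although a minor effect multiplied by a high concentration can rival the intended reaction. Physiologists encounter this when they adjust osmolarity around isolated lymphatic vessels with sorbitol. The supposedly inert filler slows the vessels' beating, perhaps because they metabolise it.

In this proposal the housekeeping compound is Tris. The domain's Co(I) converts fully to Co(II) in about an hour in this buffer, even without substrate. You could lose the nucleophile mid-incubation and conclude that the halide is unreactive or the box faulty.

Before buying equipment, change to phosphate, in which the decay is slower, although the explanation remains open. Exchange the protein completely into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. First omit the halide and compare the two buffers at 388 and 475 nm, under equal pH, ionic strength, temperature, degassing and illumination. Slow formation of persistent Co(II) would argue against a substantial leak, though not against traces of oxygen. Then repeat the alkylation in phosphate, choosing the incubation time from the lifetime that you measure there.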